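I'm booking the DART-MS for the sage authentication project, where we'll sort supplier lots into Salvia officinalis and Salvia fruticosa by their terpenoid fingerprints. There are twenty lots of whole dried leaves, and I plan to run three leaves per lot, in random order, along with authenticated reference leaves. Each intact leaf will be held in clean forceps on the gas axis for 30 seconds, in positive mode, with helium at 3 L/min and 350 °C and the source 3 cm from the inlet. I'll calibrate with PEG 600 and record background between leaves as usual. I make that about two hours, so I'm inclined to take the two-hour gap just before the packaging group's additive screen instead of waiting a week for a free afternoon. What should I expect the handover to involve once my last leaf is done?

Whole sage leaves will put far more material into the source than the thin film on a dipped glass tip. They are covered in oil glands and fine hairs, and sixty leaves at 30 seconds each means half an hour of heating them in gas directed at the inlet, before counting references. At 350 °C, dry leaves may also scorch and shed hairs or crumbs.

Cineole and camphor don't worry me much, because they are volatile and should clear quickly. The brief PEG calibration is routine too. The likelier trouble is the heavier material, including carnosol-type diterpenes, triterpene acids and waxes, which can leave the hot leaf and condense on the cooler inlet surfaces, including the ceramic transfer tube if you have one. Those deposits, along with any lodged fragments, can then bleed into later spectra for hours or longer. Clean forceps won't prevent that. Random order keeps the buildup from tracking species, and your backgrounds will reveal it, but neither removes it.

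That matters for the packaging group, since plant terpenoids and lipids give ions across much of the same mass range as plasticizers, slip agents and antioxidants. Accurate mass would separate many of them, but a strong, drifting background can still suppress weak signals and spoil blank subtraction.

I would therefore expect the handover to involve a physical clean, beyond a few minutes of running hot helium. That means letting the parts cool, cleaning or swapping the ceramic tube, cleaning the inlet cone, reheating, and checking the blank and calibration. Allow an hour or two, and longer if material has got past the orifice and the instrument needs venting. I can't be sure how dirty it will get, but I think lingering background is more likely than not, and your two-hour run leaves no time to deal with even a mild case.

I'd wait for the free afternoon, as the dried leaves will keep for a week. Arrange the inlet clean with the instrument manager as part of the booking, and hand over once the blank matches one taken before your first leaf.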